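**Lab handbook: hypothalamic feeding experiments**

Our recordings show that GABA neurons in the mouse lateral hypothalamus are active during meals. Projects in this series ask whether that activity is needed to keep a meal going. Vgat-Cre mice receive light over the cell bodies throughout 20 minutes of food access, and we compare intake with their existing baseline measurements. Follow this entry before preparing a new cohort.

1. **Pilot eNpHR3.0 first.** In VTA GABA neurons it can sustain inhibition for 30 minutes, whereas eArch3.0 can falter within one despite its large currents. That evidence is limited, results conflict between labs, and hypothalamic cells may differ, so you must test it here.
2. **Start near 10 mW at 532 or 561 nm.** Match the exposure in fluorophore-only mice, because light warms tissue.
3. **Locate units with one-second pulses.** These identify responsive cells but cannot show endurance.
4. **Record through 20 minutes of uninterrupted light.** This is the deciding step, because cells and circuits may adjust to prolonged pumping. Compute 100 × illuminated rate / unilluminated rate under matched feeding conditions.
5. **Bin the opening minute in seconds and the rest in minutes.** Averages hide fading. Require bins below 100% by Bonferroni-corrected one-sample tests, and comparable early and late suppression. Otherwise, unchanged intake could be a false negative.
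6. **Keep recording after offset if later eating is scored.** Rebound firing could affect it.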